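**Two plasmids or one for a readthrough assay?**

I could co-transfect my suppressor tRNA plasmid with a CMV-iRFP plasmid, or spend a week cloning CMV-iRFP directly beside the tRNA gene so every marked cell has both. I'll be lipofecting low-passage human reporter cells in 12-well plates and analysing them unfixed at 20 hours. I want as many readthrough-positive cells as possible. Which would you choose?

**Accepted answer**

The cloning option makes two genes physically linked. That ensures they arrive together, but says nothing about whether both will work on arrival. Activity in one unit can depress another on the same molecule despite their using different polymerases, conceivably because the DNA gets routed differently within the nucleus.

With your pair, the known casualty is Pol III-dependent readthrough. Adding a strong Pol II cassette can leave severalfold fewer positive cells, under 2% at 20 hours, and both tandem and convergent designs suffer. Your week of cloning could cost you most of the cells you want, yet seem a success, with the usual number of marked cells and normally bright responders.

I'd co-transfect. Read the tRNA plasmid's map first, in case it has a mammalian resistance gene, which is also a Pol II cassette. The evidence is narrow, and it isn't established that separation fully protects tRNA output, so test your mixture against the tRNA plasmid alone. Keep tRNA copies equal, balance the mass with promoterless DNA, and use an iRFP-only well to set the background. Judge by the percentage of all live cells that show readthrough, since brightness can conceal the difference.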